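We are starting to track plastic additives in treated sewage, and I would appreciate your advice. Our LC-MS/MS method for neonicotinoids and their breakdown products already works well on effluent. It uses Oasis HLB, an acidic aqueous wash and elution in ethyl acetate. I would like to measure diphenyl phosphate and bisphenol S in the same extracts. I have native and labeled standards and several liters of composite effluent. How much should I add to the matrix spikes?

That depends on a cartridge comparison you should do first. Both additions can be largely lost on HLB with an acidic wash and ethyl acetate, however well your pesticides recover. This expectation comes from sparse evidence in urine, so verify it in effluent.

Split the composite between HLB and Bond Elut Plexa. For each, prepare unspiked blanks, triplicates fortified before extraction and triplicates fortified after it. Use your labeled standards, as sewage probably contains both additives. Recovery in percent is 100 × before area / after area. Include the pesticides, because their polar neutral products may recover fully on HLB and very poorly on Plexa.

Keep the flow-through and wash to check for breakthrough, then elute again with ammoniated methanol to see what stayed bound. If that releases the additives, test it as an eluent. Otherwise, choose the sorbent serving your most demanding detection limits, with matched labeled standards for whatever suffers. Simply adding more spike would leave field samples reading as nondetects.

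Finally, divide the after area by the solvent standard area and multiply by fractional recovery. Size your spikes for that surviving share of signal.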